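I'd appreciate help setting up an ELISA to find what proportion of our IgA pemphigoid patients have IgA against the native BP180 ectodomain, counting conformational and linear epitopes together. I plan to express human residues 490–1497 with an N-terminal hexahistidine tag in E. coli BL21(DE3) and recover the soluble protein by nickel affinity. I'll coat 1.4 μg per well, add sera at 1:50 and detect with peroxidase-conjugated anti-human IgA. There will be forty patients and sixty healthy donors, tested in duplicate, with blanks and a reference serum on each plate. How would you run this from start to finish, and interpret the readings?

The colour reports IgA bound to whatever is on the plastic, so the antigen's state determines what gets counted. The BP180 ectodomain is a trimer with fifteen collagenous segments, whose stable triple helices depend on hydroxyproline. BL21(DE3) lacks the necessary prolyl 4-hydroxylase. Any soluble product will probably be largely non-helical and partly degraded, and the N-terminal tag will also recover truncated chains.

If native epitopes were entirely absent, the assay would still look successful: antibodies to linear epitopes would bind, and the reference serum could be positive. Patients recognizing only conformational epitopes would silently score negative. Their number is unknown, but each costs 2.5 percentage points, and they are expressly part of the question. IgA against bacterial contaminants could also raise the healthy cut-off and hide weak positives.

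The planned protein would therefore measure mainly linear-epitope reactivity, and the expression host should change. Secrete residues 490–1497 from HEK293 cells using a signal peptide, supplying about 50 μg/ml fresh ascorbate. Purify by nickel affinity and size exclusion, then confirm trimers and a helical, protease-resistant core that is lost on heating. Coat 1.4 μg overnight at 4°C in PBS, block with BSA, and apply sera at 1:50 and then anti-α-chain conjugate for an hour each at room temperature, washing between steps. Develop with TMB, subtract antigen-free wells and normalize to the reference. Set the cut-off from the healthy donors, for example mean plus three standard deviations, and report the positive fraction of forty. Signal lost in parallel wells of heat-denatured antigen indicates conformation-dependent binding.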